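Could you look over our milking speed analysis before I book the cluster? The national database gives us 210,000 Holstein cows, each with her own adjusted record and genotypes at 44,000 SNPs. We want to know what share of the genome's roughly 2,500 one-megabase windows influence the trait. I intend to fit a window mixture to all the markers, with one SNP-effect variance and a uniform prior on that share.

Go ahead and estimate the share, P, directly. This model can include almost every window when SNPs vastly outnumber records, probably because each window has enough markers to fit noise. That is when it pays to learn P on a thinned panel and then fix it. You have nearly five cows per SNP, so a separate pilot is unnecessary.

Here is the plan I would follow.

1. Fit all 44,000 markers and keep your single variance. Giving each window its own would let a tiny variance stand in for exclusion, leaving P poorly determined.
2. At each iteration, count the included windows, w, and sample P from Beta(1 + w, 1 + W − w), where W is the total number of windows.
3. Launch chains from 0.04 and 0.4, and confirm that they forget their starts and settle together.
4. Report the posterior mean with its credible interval.

Describe the result as a share of regions, since one window may hold several causal variants.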